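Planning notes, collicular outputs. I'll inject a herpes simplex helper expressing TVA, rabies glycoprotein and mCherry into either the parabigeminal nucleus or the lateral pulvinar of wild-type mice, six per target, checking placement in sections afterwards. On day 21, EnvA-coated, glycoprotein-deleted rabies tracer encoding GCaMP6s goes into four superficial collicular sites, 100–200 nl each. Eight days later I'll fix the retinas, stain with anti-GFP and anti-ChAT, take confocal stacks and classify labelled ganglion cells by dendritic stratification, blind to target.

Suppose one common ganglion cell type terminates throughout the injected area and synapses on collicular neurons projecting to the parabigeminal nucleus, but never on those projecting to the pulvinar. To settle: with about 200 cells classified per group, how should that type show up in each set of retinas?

I'll start with the route a label has to take. The helper travels back from the target to collicular neurons, TVA admits the tracer, and glycoprotein lets it cross to their inputs. Ganglion cells lack glycoprotein, so it stops there. Three weeks is reasonable for a long-term retrograde helper, and the roughly centimetre-long trip to the retina takes about a day or less, leaving most of the eight days for transfer and dendritic filling.

Could the tracer enter retinal terminals directly? That would label this type in both groups. But wild-type mice have no TVA, so entry would essentially require contaminating particles without the EnvA coat. If the type made up, say, 10% of indiscriminately labelled cells, getting ten into the pulvinar set would require about 100 of my 200 cells to be background. A properly pseudotyped stock should be far below that. Even 5% background would contribute only about one cell, and a helper-free injection would check it.

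I also wonder whether ganglion cells could acquire TVA from the helper, since some retinal axons reach the pulvinar region and the geniculate lies next door. Their collicular branches could then admit tracer. However, direct retinal input to the pulvinar is sparse beside its collicular input, so a common type is unlikely to be labelled much this way without spill into the geniculate or optic tract. My placement checks let me exclude those animals.

I therefore expect the type to appear regularly in the parabigeminal retinas and to be absent, or nearly so, from the pulvinar retinas. As a rough illustration, a 10–15% share of labelled parabigeminal inputs would give 20–30 of 200 cells, against zero or an occasional stray or misclassified cell. Terminating throughout the injected area does not get it labelled, because transfer depends on contact with the starter neurons.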